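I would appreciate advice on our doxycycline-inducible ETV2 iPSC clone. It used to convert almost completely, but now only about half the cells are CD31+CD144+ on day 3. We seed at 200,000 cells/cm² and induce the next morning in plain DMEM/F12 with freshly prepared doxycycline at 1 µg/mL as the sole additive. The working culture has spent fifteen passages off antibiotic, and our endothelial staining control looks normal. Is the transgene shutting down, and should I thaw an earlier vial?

A quick verdict that the medium is at fault would send you reformulating while the line kept deteriorating. Medium is a strong suspect when ETV2 is induced in LaSR or with insulin-containing supplements, and sparse seeding also hurts. You already induce a dense culture in unsupplemented DMEM/F12, so those explanations do not apply. Silencing is the sensible reading after so long without selection.

Thaw an early vial and maintain it with the appropriate antibiotic. Once it has recovered, induce it beside the working culture using your current recipe. Stain some wells for ETV2 after a day, including controls without doxycycline, and measure CD31 and CD144 in the rest on day 3.

If the older culture has many ETV2-negative cells while the thawed one converts well, retire it and bank the good stock. If both fail, check the shared reagents. No induction medium has worked best in every lab, so let the early vial confirm that yours still suits this clone.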